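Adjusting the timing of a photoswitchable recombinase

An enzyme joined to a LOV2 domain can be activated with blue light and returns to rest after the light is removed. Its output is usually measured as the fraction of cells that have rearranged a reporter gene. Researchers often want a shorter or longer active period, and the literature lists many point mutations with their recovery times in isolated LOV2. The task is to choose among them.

Such lists invite the assumption that only timing will change. A safer expectation is higher dark activity, whichever way recovery shifts, possibly because the same residues help stabilize the closed state. Some mutants stop responding altogether.

Therefore, construct several and compare each with its parent in light and darkness after equal growth. Keep only working switches, then measure their deactivation by varying pulse spacing. A tenfold acceleration in the free domain might yield only about twofold in the fusion. The evidence is narrow and laboratories differ, so verify both effects in each design.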